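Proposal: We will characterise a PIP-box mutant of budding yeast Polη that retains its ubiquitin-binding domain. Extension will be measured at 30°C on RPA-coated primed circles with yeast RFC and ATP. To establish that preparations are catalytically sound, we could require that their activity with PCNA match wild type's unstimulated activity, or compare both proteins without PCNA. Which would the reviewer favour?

Review: The first option assumes that an unbound partner is equivalent to an absent one. That is unsafe when the partner also occupies the substrate, where it may interfere. RFC will load PCNA in your mutant reactions, so their activity could read low and suggest catalytic damage that isn't there.

I favour the second. Human Polη lacking all three PIP boxes extends less with PCNA or monoubiquitinated PCNA than with no clamp, apparently because loading obstructs the primer end. Its ubiquitin-binding domain needs a PIP box to give stimulation. The yeast enzyme may differ, so treat this as a possibility to test.

Qualify preparations without PCNA. Then measure each clamp's effect separately, with wild type as the loading control. If extension falls, omit RFC, which should relieve any inhibition caused by loading. Do not make "unchanged" or "partly rescued" a condition of acceptance.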